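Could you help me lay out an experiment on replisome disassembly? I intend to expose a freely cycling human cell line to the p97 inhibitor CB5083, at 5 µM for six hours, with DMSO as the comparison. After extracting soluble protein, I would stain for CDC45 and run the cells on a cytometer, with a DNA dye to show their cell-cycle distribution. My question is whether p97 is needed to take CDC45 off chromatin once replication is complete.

The most important addition is a measurement of how far cells travel through S phase. Your treatment reduces DNA synthesis and holds S phase back severely, yet leaves a normal-looking DNA distribution at six hours. CDC45 will rise, as an unloading defect predicts, but some of it probably belongs to stalled forks, and the dye will give you no warning.

1. Seed extra dishes alongside those for CDC45. Before any drug goes on, give them 10 µM EdU for 20–30 minutes to mark the cells that are replicating.
2. Wash out the EdU, harvest a starting sample, and add CB5083 or DMSO to the rest.
3. Collect both conditions at six hours, and again when the controls finish S phase, at around eight hours.
4. Fix, detect EdU by click chemistry, and stain DNA. Gate on single EdU-positive cells, leaving out those that have divided and returned to G1 DNA content.
5. Calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Zero corresponds to unreplicated DNA and one to a fully copied genome. Subtract the starting position and compare the gains. Expect treated cells to remain in early to mid S while controls finish.
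6. In separate, previously unlabeled dishes, add 10 µM EdU for the last 20 minutes of the six-hour treatment. Compare EdU intensity per S-phase cell and the fraction positive for phospho-histone H3 with DMSO. Expect the drug to lower both.

Present the inhibitor result as CDC45 retention accompanied by delayed replication. To examine unloading without the loss of synthesis, deplete LRR1 or UBXN7 with 50 nM siRNA for 72 hours. In U2OS cells, either leaves CDC45 on G2 chromatin while preserving EdU incorporation. UBXN7 depletion gives weaker retention than the drug, so add an LRR1 arm first.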